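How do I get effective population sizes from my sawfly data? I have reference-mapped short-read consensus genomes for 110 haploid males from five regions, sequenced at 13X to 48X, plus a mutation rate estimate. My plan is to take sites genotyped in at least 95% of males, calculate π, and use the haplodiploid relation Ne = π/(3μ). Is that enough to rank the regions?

Replace the 95% rule with a depth threshold for males, because any bias in π passes straight into Ne. Low depth hides differences, and your rule would preferentially discard variable sites.

Set the threshold where distance to the reference, and to a panel equally related to all regions, plateaus against depth. Among males above it, average pairwise differences per jointly called site, invariant sites included, allowing gaps elsewhere. Convert that π to Ne. For regions lacking two deep males, report only diversity relative to similar-depth males from one well-sampled region.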